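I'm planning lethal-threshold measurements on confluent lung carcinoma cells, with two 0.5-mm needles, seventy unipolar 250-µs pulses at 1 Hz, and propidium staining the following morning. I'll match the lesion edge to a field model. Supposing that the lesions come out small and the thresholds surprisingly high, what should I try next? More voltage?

Best answer: Nobody is looking between treatment and morning, and anything that peaks and subsides in that gap will be undersold. Microbiologists meet this with the brown pigment pyomelanin: its precursor is plentiful at first colour but can be gone from a dark culture, probably oxidised.

Your lesion may subside too, probably as dead cells come loose and survivors recolonise. That moves the edge into a stronger field and raises your estimate.

Before touching the voltage, stain at 2–4 hours. This doesn't reproduce in every lab, so compare sister wells out to 24 hours. Watch the cathode too, because at 250 µs it can collect bubbles that push local fields either way. Repeat with a 1.2-mm cathode, remodel, confirm that there's no gas, and measure from the 0.5-mm anode.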